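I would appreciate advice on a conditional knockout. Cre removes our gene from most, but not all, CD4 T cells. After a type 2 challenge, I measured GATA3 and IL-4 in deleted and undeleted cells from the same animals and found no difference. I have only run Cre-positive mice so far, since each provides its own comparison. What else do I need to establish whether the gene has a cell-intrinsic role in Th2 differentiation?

You need separate, equally challenged control animals, because you cannot yet tell whether both populations succeeded or both failed. Responding T cells supply IL-4 to one another, so widespread deletion may leave the undeleted cells without enough signal. Direct evidence for that mechanism is limited, but the controls will show whether your undeleted cells are impaired.

If both populations respond normally, your comparison stands. If both are low, proceed as follows.

1. Rebuild irradiated CD45.1 recipients with a 1:1 mix of CD45.2 mutant and CD45.1/CD45.2 control marrow. The expected competent fraction is 1 − md, with m the mutant share and d the deletion efficiency, so it will be at least half.
2. Challenge eight or more weeks later, ideally including control-only chimeras.
3. Confirm that control donor cells respond strongly. Otherwise, repeat with a smaller mutant share.
4. Compare donor GATA3+ IL-4+ frequencies by a paired test, leaving out host cells and, where possible, undeleted mutant cells.

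A deficit that persists beside responding controls is intrinsic. One that disappears was probably caused by the environment.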